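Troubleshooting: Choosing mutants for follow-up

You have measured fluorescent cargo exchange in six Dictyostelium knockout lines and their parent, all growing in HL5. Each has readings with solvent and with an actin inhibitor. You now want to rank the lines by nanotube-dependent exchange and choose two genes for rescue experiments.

A quick ranking could select the wrong genes if the inhibitor was latrunculin. At 10 µM, latrunculin B boosts Dictyostelium tubes some 25-fold, perhaps with microtubule backing, so your background may include extra transfer. Tubes also develop in 5 µM latrunculin A.

Repeat the baselines using 50 µM cytochalasin D, then rank by solvent minus cytochalasin transfer. This control is not widely validated, so image each line live and confirm that it clears tubes even with latrunculin B present. Check your leading candidates for engulfment or motility defects, which can also shift this score.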